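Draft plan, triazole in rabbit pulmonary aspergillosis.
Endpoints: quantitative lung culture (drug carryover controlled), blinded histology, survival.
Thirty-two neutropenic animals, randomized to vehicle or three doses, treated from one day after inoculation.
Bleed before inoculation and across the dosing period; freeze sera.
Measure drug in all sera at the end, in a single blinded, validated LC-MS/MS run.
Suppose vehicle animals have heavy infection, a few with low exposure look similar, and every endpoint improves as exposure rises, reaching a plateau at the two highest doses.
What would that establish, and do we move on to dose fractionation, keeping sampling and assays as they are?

Each rabbit is bled, inoculated and left for a day before its first dose, so the drug meets an early infection in a host with few neutrophils to help. Heavy disease in the vehicle group would show that the inoculum took and did not clear unaided. Similar disease in a few poorly exposed animals would fit the bottom of an exposure-response curve, with the serum measurements offering an explanation for their failure.

At necropsy, drug in the lung travels into the homogenate and could suppress colonies on the plate, mimicking efficacy precisely where exposure is highest. You have controlled that carryover, and it could not improve histology or survival anyway. Colony counts are an imperfect measure of a filamentous fungus, and animals dying early are sampled earlier than survivors, but agreement with blinded histology and survival makes either an unlikely source of the whole trend. Illness might itself alter absorption or clearance, linking low exposure to poor outcome. That remains a risk for individual animals, although it cannot readily explain improvement across randomized dose groups.

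The sera, meanwhile, wait in the freezer for different lengths of time. Triazoles are generally stable frozen, and storage stability is a normal part of method validation. LC-MS/MS identifies the compound itself, so antifungal activity in serum or concurrent antibiotics should not be mistaken for drug, and the pre-inoculation samples would reveal background interference. One blinded run avoids differences between batches, and no dosing decision depends on having the concentrations sooner.

The result would establish exposure-dependent efficacy in this model, against this isolate, with the maximum measurable benefit reached at about the middle dose. The plateau need not mean sterilization, and eight or so animals per group will locate it only roughly. It would not tell you whether total exposure, peak concentration or time above a threshold drives the effect, since these rise together on one schedule. Separating them is the purpose of fractionation, so move on to it with sampling and assays unchanged, using total doses on the rising part of the curve.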